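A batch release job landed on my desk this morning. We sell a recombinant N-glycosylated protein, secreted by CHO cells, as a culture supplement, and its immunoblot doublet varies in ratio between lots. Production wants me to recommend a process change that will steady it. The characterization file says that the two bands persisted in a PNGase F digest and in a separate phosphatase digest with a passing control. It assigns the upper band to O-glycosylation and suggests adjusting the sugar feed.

Any feed recommendation depends on that assignment, and I can't accept it yet. Nobody tried phosphatase after removing the N-glycans. With them attached, a phosphate shift might be invisible or the phosphate inaccessible, however well the control behaved. Support for this is limited, so I need to test our own product.

I'll take harvest medium showing both bands and prepare four matched aliquots: no enzyme, phosphatase, PNGase F, and the two in succession. Protease inhibitors go in, and phosphatase inhibitors stay out. After denaturing, I'll counter the SDS with NP-40, deglycosylate, and finish with phosphatase and its cofactors. Cell lysate gets the same set.

On a gel that separates the stripped forms, does adding phosphatase close the gap left by PNGase F? If so, I'll verify that the signal is conserved and that phosphatase inhibitors block the change, then seek confirmation by mass spectrometry. Production would probably need to control phosphorylation.

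If the gap outlasts complete digestion, O-glycosylation gains credibility, but I must still distinguish it from clipping, alternative initiation and resistant phosphate.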